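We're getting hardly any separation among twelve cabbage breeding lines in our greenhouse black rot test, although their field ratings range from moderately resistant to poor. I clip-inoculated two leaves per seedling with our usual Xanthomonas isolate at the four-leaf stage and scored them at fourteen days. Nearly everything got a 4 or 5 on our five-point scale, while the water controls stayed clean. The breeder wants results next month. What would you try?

I'd switch to a lower-dose spray inoculation and score earlier. Your test is probably too severe, and the clean water controls argue against simple clipping damage. These are the causes I'd consider, likeliest first.

1. Clipping bypasses part of the resistance. Xanthomonas normally enters through hydathodes, so putting it straight into cut veins can hide differences that matter in the field. Spray unwounded plants with about 10^7 CFU/mL early in the morning while they are guttating, and keep them humid for 24 to 48 hours. Skip silicone surfactants, which encourage stomatal entry.

2. The dose is too high or the scoring too late. If you use the usual 10^8 CFU/mL, try clipping with 10^6. Measure lesion length in millimeters on days 7, 10 and 14, and compare areas under the disease progress curve. Aim for about 25°C, since heat speeds up disease.

3. The seedlings are too young. Partial resistance often shows better in older plants, so use six to eight leaves if you have them, and inoculate the same leaf positions throughout.

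4. Your isolate differs from the field population. Resistance can be race specific, so include an isolate from the field trial if one is available.

With your deadline, sow all twelve lines now, plus resistant and susceptible checks. Meanwhile, use any spare plants of the two best and two worst field lines to compare spraying with clipping at 10^6 and 10^8, using about six plants per line and treatment. Separation only after spraying points to entry route, while separation with lighter clipping or at earlier dates points to severity. If neither works, suspect age or isolate.

Run the full set using the best method, with four randomized blocks of three or four plants per line. Without spares, go straight to spraying. Count marginal lesions and estimate diseased leaf area at 10, 14 and 21 days. If the lines still overlap, give the breeder broad groups based on the field ratings.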